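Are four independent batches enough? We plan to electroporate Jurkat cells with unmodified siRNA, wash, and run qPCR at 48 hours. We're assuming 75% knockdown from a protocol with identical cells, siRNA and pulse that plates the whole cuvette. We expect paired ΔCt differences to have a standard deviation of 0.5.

Best answer: You're taking an effect size from a method that leaves reagent behind, which overpromises whenever the leftovers contribute. In newly transformed schistosome larvae, soaking in long dsRNA can give over 75% knockdown, probably through ingestion, while pulsing and washing gives 0–15% in gut and about 50% in tegument. Labs differ on this, so anyone using worms should check it.

That trap needs uptake from the medium. Jurkat cells have no gut, and naked, unmodified siRNA in their medium doesn't appreciably silence them, so your wash removes nothing useful.

Calculate as usual. Knockdown of 75% is two cycles, and 8(0.5/2)² + 2 gives 2.5 batches for 80% power. Go ahead with four.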